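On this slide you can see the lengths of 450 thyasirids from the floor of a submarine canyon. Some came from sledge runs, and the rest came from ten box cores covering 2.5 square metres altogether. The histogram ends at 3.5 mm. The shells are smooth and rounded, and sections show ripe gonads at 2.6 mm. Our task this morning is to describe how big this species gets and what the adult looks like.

Answer "3.5 mm, smooth and rounded," and you may have described only one stage of its life. Clams can breed well before they finish growing, and a larger thyasirid can be more angular, with a stronger sulcus, lunule and sculpture and more lobed pouches. You might even put it in another genus.

Wouldn't 450 specimens include a big one? They need not. A sledge takes the surface, and a core takes a tiny patch, often sieved to just 20 cm. Each new station repeats those weaknesses.

So begin by separating this histogram by gear, and write down how much area each covered, how far it penetrated and how deep you sieved.

Next comes the step that counts most. Find samples that went deep and moved a lot of mud. Ask for sediment-laden trawls from the region, however old, and open the jars of large shells assigned to other species. When you can, sieve the bottoms of cores on their own.

Third, calculate what could have escaped. With no large animals in area A, the 95% upper bound on their density is roughly 3/A. Here that is 1.2 per square metre, assuming no clumping, and only within the layer sieved.

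Fourth, line up the shells and plot their proportions against length. If the curve has not flattened, do not call the last shape final.

Fifth, connect small and large animals through something growth leaves alone, such as DNA or the size and sculpture of the larval shell.

Finally, report two numbers: the largest seen, 3.5 mm, and the ripe size, 2.6 mm. Unless you have deep, bulky samples, add that bigger animals could have been missed and that full-grown size and form await confirmation.

Only scattered observations underlie this advice, and they offer no multiplier for true size. Many species are tiny, and deep samples ending at 3.5 mm would suggest this one is too.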